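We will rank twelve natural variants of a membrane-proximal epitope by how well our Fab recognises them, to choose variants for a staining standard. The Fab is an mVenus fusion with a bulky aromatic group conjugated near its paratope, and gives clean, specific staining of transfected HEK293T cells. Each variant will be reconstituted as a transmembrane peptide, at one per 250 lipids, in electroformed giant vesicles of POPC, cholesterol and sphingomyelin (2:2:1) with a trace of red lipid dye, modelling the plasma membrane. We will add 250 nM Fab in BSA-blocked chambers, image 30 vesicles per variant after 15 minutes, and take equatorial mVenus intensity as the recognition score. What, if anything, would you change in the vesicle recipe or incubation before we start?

Your score counts all the mVenus at the vesicle rim, so it ranks recognition only if the epitope is what holds the Fab there.

Consider the lipids first. Mixtures containing sphingomyelin and cholesterol can separate into domains, but with POPC and 40% cholesterol I would expect an optically uniform membrane, and the red dye will reveal exceptions. POPC is also fairly resistant to oxidation during electroformation. Fifteen minutes is a reasonable time for binding to an exposed surface, and thirty vesicles should resolve substantial differences.

The usual vesicle assay, though, relies on a soluble probe that ignores bare lipid. Yours carries a bulky aromatic group beside its paratope, just the sort of structure that settles into a bilayer's interface. That may help it reach a membrane-proximal epitope, but it could also hold the Fab on vesicles with no recognisable epitope at all. Blocking the chamber with BSA protects the glass and does little about this.

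Does the clean cell staining dismiss that worry? It argues against gross aggregation or general stickiness. However, a cell surface is crowded with proteins and covered in negatively charged sugars, whereas your recipe presents naked, electrically neutral lipid. The mVenus portion carries a net negative charge near neutral pH, so repulsion may help keep the fusion off cells. Your vesicles would offer no such opposition to the aromatic group, and all twelve variants could look respectably bright.

A modest negative surface charge is the simplest way to restore some of that opposition. It could backfire if the Fab itself is strongly basic, so its effect needs to be seen before you prepare the whole panel.

I would replace some POPC with POPS, to 10% of total lipid, and keep the incubation as planned. First image peptide-free vesicles of the original and modified recipes with 250 nM Fab, and go ahead with the charged recipe provided its rims stay dark. I am confident that direct lipid binding is the main risk to exclude, but only moderately sure that it will occur and that POPS will suppress it.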